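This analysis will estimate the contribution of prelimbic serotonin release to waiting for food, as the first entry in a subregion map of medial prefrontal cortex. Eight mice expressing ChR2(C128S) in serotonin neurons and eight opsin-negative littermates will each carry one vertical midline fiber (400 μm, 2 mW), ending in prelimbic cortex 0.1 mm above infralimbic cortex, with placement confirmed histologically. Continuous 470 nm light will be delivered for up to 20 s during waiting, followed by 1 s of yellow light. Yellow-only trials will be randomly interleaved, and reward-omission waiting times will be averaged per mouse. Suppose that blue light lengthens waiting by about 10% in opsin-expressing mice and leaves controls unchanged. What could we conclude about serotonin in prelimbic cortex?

The fiber points at infralimbic cortex from only 0.1 mm away, while blue light penetrates several hundred micrometers. The tip delivers roughly 16 mW/mm², and C128S stays open for many seconds, so even much dimmer light will activate it. Infralimbic serotonin axons will therefore almost certainly be stimulated too, and antidromic spikes could recruit more distant branches. Neither control separates these sites.

We could conclude that stimulating serotonin axons in medial prefrontal cortex lengthens waiting, but the prelimbic contribution could be anywhere from none to all of it. Before entering it on the map, we should test whether blocking serotonin receptors locally in prelimbic versus infralimbic cortex abolishes the effect.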